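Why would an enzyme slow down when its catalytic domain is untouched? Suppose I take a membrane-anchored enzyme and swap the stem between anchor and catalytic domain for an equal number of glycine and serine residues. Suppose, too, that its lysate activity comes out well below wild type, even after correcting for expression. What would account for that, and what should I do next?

The linker you chose can cost activity even when the original sequence is dispensable. This happens in overexpressed human FUT8: an equal-count glycine-serine chain leaves about half the activity, a chain around half that length leaves all of it, and a minimal one leaves hardly any.

The reason is unsettled. That stem is predicted to be helical, so a floppy chain of equal count might hold the catalytic domain at the wrong distance from the membrane, or so much disorder might be harmful in itself.

To see whether your enzyme behaves similarly, add a roughly half-length version. Express both in knockout cells alongside wild type and empty vector, in three independent transfections. Divide lysate activity by total enzyme, including clipped forms.

A clear win for the shorter version shows that linker choice contributes, without telling you how. If both fall short, move on to further lengths, a different spacer or partial deletions. Once any replacement repeatedly equals wild type, conclude that activity under your conditions does not need the native sequence.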